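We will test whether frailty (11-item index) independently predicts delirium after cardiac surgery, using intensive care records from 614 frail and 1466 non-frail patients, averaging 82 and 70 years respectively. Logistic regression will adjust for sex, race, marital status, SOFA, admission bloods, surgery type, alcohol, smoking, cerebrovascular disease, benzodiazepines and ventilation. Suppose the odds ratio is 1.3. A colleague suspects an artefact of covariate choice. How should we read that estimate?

When I compare the covariates with how the groups differ, I notice that age is missing, although the frail patients are twelve years older. Age is among the strongest predictors of postoperative delirium, and SOFA contains no age term. Cerebrovascular disease, bloods and surgery type will capture only part of its effect.

How strong would the remainder need to be? An odds ratio of 1.3 over twelve years requires only about 2.2% higher odds per year. If I take a rough but plausible 3–6% per year, age alone gives about 1.4 to 2.0. It could therefore explain the whole estimate.

I also wonder about ventilation and benzodiazepines, which may lie between frailty and delirium, so adjusting for them could hide some real effect. I cannot assume that this offsets the age bias.

I would side with your colleague: 1.3 does not show that frailty predicts delirium independently, and I expect it to shrink towards 1, possibly disappearing, once age is included. Refit with age as a continuous, flexible term, then check the result within the age range where both groups are well represented. Matching or weighting on the original covariates would retain the same bias.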